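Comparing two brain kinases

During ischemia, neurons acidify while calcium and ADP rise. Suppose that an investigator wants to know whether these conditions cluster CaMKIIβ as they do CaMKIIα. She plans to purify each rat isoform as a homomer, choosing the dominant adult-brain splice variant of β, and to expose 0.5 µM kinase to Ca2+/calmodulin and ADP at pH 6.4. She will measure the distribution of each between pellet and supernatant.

Most people would begin by spinning both isoforms at 16,000 × g, since that force readily collects induced α. For β, this produces a false negative. Its pellet barely increases with induction at 16,000 × g, but increases clearly at 100,000 × g. The α control shows that the reagents work, without showing that the spin can recover β clusters. A sound comparison therefore includes the higher force.

The stocks are first pre-cleared at 100,000 × g for 45 min at 4 °C. Each kinase is then diluted to 0.5 µM in a buffer of 25 mM PIPES pH 6.4, 20 mM KCl, 10 mM MgCl2, 0.5 mM dithiothreitol, 0.1 mg/mL BSA and 0.1% Tween 20. Clustering is induced for 5 min at room temperature with 2 mM CaCl2, 1 µM calmodulin and 1 mM ADP.

Non-induced controls are held at pH 7.4 with 50 mM EGTA, without calcium, calmodulin or ADP. A further EGTA control at pH 6.4 is needed before any increase is assigned to those three components.

Reactions and controls are centrifuged at 100,000 × g for 30 min at 4 °C, with a parallel series at 16,000 × g. Pellets and supernatants are immunoblotted, and the pellet fraction is calculated as pellet/(pellet + supernatant) after correction for loading. Each induced value is expressed relative to its control at the same force.

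The β response is weaker than the α response at both forces. Weaker but real β clustering also occurs in cultured hippocampal neurons that lack α. Why purified β needs the harder spin remains open. Smaller or less dense clusters are one possibility, and the inducing conditions might also bring down more free holoenzyme. Statements about size require light scattering or electron microscopy.

The investigator should thus decide whether β responds from the 100,000 × g series, and compare the isoforms only at equal force.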